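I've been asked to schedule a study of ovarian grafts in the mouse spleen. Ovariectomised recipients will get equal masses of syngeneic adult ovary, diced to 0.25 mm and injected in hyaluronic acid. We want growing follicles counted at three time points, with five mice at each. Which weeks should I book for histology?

Any timetable assumes something survives, and we'd be dicing a tissue whose function lives in multicellular structures. The more cut face there is per milligram, the fewer such structures and their vessels escape injury.

That probably explains why 0.2 mm thyroid can disappear from the mouse spleen while 0.5–0.7 mm pieces last, with blood flow back in about two days. Labs disagree even about thyroid, and ovary may behave differently. Still, if our pieces die, I could mistake three blank time points for slow growth.

So I'll book a pilot first. The thyroid rule is to inject the biggest pieces the spleen tolerates, about 0.7 mm, letting them deform through a 20G needle. I'll compare 0.25, 0.5 and 0.7 mm ovary at equal mass, watch for bleeding, and score follicles and necrosis at four weeks. Then I'll schedule the series using whichever size survives best.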